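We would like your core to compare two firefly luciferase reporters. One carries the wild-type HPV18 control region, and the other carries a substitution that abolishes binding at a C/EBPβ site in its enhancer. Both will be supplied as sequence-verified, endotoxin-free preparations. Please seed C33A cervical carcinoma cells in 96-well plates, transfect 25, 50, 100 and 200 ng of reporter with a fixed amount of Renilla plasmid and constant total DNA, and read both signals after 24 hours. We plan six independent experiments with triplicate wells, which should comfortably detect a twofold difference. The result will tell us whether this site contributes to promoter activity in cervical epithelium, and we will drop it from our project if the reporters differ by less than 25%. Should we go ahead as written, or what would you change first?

The main issue is whether a small difference would justify dropping the site, so it helps to consider how a functional site could give matching signals.

Excess plasmid could titrate a scarce factor and compress the difference, but your dose series should reveal that, and constant total DNA controls for transfection load. Sequence verification and endotoxin-free preparations deal with the obvious construct problems. Renilla could respond to promoter competition, although that would show in its raw readings. Six experiments suit a twofold effect, but may leave too wide an interval to exclude 25%.

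None of those controls establishes that the site is being used in the host cell. A binding mutation reports a factor's contribution only if that factor is present and active. C33A is an HPV-negative, poorly differentiated carcinoma line, whereas C/EBPβ activity in squamous epithelium changes with differentiation. I cannot tell from your description how much active C/EBPβ your cells contain, but there is a real risk that it is too little. Both reporters could then agree at every dose, with excellent reproducibility, because the site is empty in both.

Even abundant protein would not settle this. C/EBPβ has activating and inhibitory isoforms that compete for the same sites, and its effect depends on partner factors. Removing the site could lower activity, raise it or change little, depending on that balance. Overexpressing C/EBPβ would not be a clean remedy, since excess factor can sequester partners and repress transcription independently of the site.

A clear difference in C33A would therefore be informative, but a null would say little about cervical epithelium, and a null is the result you plan to act on.

I would change the cells first and run the decisive comparison in primary cervical keratinocytes, both proliferating and differentiated, keeping your dose series. Confirm nuclear C/EBPβ and its isoforms in those cultures, and drop the site only if the confidence interval excludes a 25% change in both states. I suspect C33A would understate the site's contribution, though that is uncertain and results in this line differ between laboratories. I am confident that a null there alone would be insufficient grounds to abandon it.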